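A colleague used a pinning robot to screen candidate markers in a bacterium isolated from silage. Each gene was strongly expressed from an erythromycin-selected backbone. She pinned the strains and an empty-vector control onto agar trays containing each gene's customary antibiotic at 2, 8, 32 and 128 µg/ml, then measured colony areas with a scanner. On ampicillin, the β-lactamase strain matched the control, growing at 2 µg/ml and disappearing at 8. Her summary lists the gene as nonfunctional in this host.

The summary claims more than the trays show. However precisely the scanner measures colonies, it has seen this gene with only one drug on one medium. A β-lactamase that fails on ampicillin agar can still protect against carbenicillin, or against ampicillin in liquid. Fourfold spacing adds another gap, because a usable window can be less than twofold wide.

For now, the entry should read "no selection on ampicillin agar at the doses tested; carbenicillin and broth untested."

The most valuable addition is a set of carbenicillin trays. She should pin both strains at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, add ampicillin trays between 2 and 8, and titrate each drug in broth. The window runs from the lowest dose that fully stops the control to the highest that supports the marked strain.

There is no guarantee that this isolate will have one. If it does, she should confirm it by spreading fresh transformants beside a no-DNA control and checking colonies for the plasmid, since dense pinned spots can exaggerate resistance.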